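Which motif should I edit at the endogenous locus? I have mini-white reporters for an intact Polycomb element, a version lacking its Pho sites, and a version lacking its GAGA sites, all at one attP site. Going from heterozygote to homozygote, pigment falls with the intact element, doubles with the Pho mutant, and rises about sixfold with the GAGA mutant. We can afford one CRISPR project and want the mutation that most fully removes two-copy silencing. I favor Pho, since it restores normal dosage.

Hold off, because a doubling may not be normal at your site. Bare mini-white can gain much more than that in homozygotes. Your GAGA mutant might be the fully released one, with the Pho mutant still partly silenced.

Get the element-free vector into that attP site and remeasure everything with age and sex matched. Score each construct as its het/hom pigment ratio divided by the bare vector's het/hom ratio, propagating all four errors. Loss of pairing-sensitive silencing brings the score to about 1.

Should the bare vector rise sixfold, Pho scores 3 and GAGA scores 1, which favors GAGA. Should it merely double, Pho scores 1, and GAGA's extra gain needs another explanation. Your choice turns on that missing line.

Also compare bare-vector pigment with each mutant's within each zygosity, since a construct repressed equally in both will score 1 too. Then confirm the ranking at a second site where the intact element silences strongly, with its own control. A recurring effect justifies the edit, although eye pigment cannot guarantee its outcome at the native gene.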